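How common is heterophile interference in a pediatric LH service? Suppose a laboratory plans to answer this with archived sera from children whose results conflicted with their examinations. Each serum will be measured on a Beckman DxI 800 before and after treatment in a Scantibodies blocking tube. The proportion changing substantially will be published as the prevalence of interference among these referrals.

A prevalence estimate is only as good as its case definition, and counting every change includes errors introduced by the tube. Among sera of this kind, expect about one in four to double or more on the DxI after treatment, with a few increasing tenfold to fortyfold. These increases are false, and the same treated sera read almost unchanged on the Roche Cobas e601.

Measure both aliquots of every serum on the DxI and on a platform of different design, such as the e601. Allow for the normal offset between methods, then classify sera one at a time. A nonsignificant overall difference can hide enormous individual disagreements.

An untreated DxI excess that falls into agreement after blocking supports interference. A serum that agrees initially and rises only on the DxI shows a treatment artifact. One that starts high and stays high, or climbs further, remains unresolved and should go to the manufacturer for investigation, including with alkaline phosphatase blockers.

Base the estimate on the first group, list unresolved sera separately, and keep treatment artifacts out of the numerator.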